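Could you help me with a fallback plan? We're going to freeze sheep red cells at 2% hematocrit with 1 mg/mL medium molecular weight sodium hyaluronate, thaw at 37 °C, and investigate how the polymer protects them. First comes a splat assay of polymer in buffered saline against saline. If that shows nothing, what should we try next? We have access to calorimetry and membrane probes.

Before changing instruments, compare what is in the drop with what is in the vial. The drop lacks one constituent, and any effect that takes two partners disappears when one is left out.

For you, that partner could be the red cells. With sheep cells at around 8% hematocrit, hyaluronate gives appreciably smaller ice grains, despite doing nothing detectable by itself. Whether this extends down to 2% is not established, but going straight to membranes could mean abandoning ice too early.

Your next experiment should therefore ask whether the polymer inhibits recrystallization with cells present, which a negative cell-free splat leaves open. Repeat the original pair alongside washed cells with and without polymer, at matched hematocrits of, say, 1%, 2%, 4% and 8%, in independent triplicate. Look for a polymer-to-control grain size ratio that is clearly below one with cells, and below the ratio without them. Confirm in 60% sucrose by weight between slides, imaging every two minutes for 50 minutes at −8 °C. If the combination is inactive at your own 2% too, you will have much better grounds for turning to the membrane probes.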